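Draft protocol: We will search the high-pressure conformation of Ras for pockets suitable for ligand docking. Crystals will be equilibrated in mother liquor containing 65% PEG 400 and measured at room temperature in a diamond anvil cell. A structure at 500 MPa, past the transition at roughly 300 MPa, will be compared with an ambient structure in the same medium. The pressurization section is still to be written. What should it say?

Comments: Many reviewers would fear that concentrated PEG orders loops and mimics a pressure effect, but your matched ambient structure controls for that.

The missing section has to carry a lattice intact between two molecular states. Where each molecule is constrained by those around it, an orderly changeover is probably slow, and haste may leave a disordered blend of both forms. Ras crystals compressed without a break stop diffracting at the transition, so you would be left with only low-pressure models, lacking any pocket peculiar to the new state.

Specify an overnight incubation well below the transition. Its position is an empirical finding, and a slow crossing is not known to replace it.

1. Raise the pressure to about 200 MPa, where the unit cell is still shrinking linearly.
2. Incubate for 12–16 hours, and include this in the beamtime request. Retain the crystal even if it diffracts less strongly.
3. Measure the pressure again, then proceed to 500 MPa. Increments of 50 MPa at intervals of 5–10 minutes are suggested, but not validated.
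4. Collect after pressure and lattice dimensions level off. If diffraction is lost, repeat with a fresh crystal and a longer incubation.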